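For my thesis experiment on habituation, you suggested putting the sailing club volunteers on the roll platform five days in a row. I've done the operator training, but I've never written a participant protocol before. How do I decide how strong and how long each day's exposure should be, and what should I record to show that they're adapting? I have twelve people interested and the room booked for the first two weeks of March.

Use the same moderate stimulus every day, ending at a symptom limit or a time cap, so that any change reflects the person.

1. Pilot on two or three other sailors, starting around 0.2 Hz and ±10°, within the platform's approved limits. Adjust until reaching 4 on the 0 to 10 MISC symptom scale takes 10 to 15 minutes. Pure roll is often weak, so you may need a head-down reading task.
2. Screen with the MSSQ-Short and record recent sailing, since resistant people have little room to improve. Exclude vestibular disorders, migraine, pregnancy and anti-sickness medication.
3. Run for up to 30 minutes, taking ratings every minute, then every 30 seconds from 3, with changes called out immediately. Stop at 4 or higher, on a rapid rise or on request. Your outcome doesn't need nausea (6), which can become vomiting within seconds, even after steady ratings. Stopping earlier is no guarantee, so mention vomiting in the consent form, keep sick bags handy, and supervise and record until recovered.
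4. Make time to MISC 3 your main outcome, treating sessions that never reach it as censored. Also record peak rating, recovery time, sleep and actual platform motion. Adaptation shows as later onset and slower rise.
5. Book six people per week in 75-minute slots, each at the same time daily, with no sailing that week.

If the pilots differ widely, set amplitude individually at a visit at least a week earlier, then hold it fixed. Submit to ethics now, including the pilots and a range of amplitudes.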